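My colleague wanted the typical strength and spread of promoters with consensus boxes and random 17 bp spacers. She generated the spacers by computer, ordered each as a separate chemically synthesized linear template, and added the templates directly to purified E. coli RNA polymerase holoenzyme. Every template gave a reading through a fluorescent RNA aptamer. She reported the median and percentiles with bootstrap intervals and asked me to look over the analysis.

Her analysis is appropriate. Promoters this close to optimal can give misleading distributions when they must first be cloned, because the strongest may prevent colony growth even with weak translation. That leaves a lowered ceiling and an excess of dampening motifs, and calls for low-activity and promoterless control libraries. Her templates, however, went straight from synthesis into a purified reaction, and all were measured. No variant depended on a living cell to be counted, so cloning controls would add nothing. She can report the median, percentiles and intervals for her assay conditions as planned.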